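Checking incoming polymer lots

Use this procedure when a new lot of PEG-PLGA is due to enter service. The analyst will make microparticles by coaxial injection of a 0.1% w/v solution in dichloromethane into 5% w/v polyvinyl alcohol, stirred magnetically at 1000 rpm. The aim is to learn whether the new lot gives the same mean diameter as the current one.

It is customary to take any free stirrer and compare against the recorded diameter. However, switching stirrers can alter that diameter by about a third at unchanged rpm, enough to fail a good lot. How far this extends beyond one pair of models has yet to be established.

1. Use the designated stirrer, identified by serial number. A matching model may not suffice, since wear or miscalibration is a possible cause.
2. Keep the bar, vessel and needle constant. Shorter bars make larger particles.
3. Prepare three independent batches from the current lot and size at least 200 particles. Confirm that batch means agree well within the acceptance limit, since single particles always vary widely.
4. Before substituting a stirrer, prepare three current-lot batches on each unit. Log actual bar speed and bath temperature to expose slow or warm running.
5. Approve the substitute only if the gap and batch scatter are both well inside the limit, because repeatability alone can hide an offset. Otherwise, test both lots on one unit.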